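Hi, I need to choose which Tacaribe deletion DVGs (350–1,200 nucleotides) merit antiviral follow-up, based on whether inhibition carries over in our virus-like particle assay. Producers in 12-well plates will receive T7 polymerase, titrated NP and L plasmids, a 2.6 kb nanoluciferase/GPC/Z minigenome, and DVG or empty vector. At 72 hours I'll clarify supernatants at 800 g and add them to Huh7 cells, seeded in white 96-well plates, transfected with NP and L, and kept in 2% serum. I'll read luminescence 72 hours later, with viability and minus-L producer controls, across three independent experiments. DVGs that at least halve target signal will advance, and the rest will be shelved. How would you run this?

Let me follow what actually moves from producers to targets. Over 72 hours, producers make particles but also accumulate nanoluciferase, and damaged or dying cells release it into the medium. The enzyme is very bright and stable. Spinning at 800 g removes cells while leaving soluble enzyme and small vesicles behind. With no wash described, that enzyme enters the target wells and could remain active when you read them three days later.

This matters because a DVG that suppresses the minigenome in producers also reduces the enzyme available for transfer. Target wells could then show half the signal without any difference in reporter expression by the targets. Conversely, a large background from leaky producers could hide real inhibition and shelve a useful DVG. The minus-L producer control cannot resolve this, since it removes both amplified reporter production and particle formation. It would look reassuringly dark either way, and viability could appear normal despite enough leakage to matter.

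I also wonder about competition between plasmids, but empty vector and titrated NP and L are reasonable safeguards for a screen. That titration covers only the producers, though. What happens when a DVG reaches a target already making NP and L from plasmids? If it inhibits by competing for scarce replication machinery, the extra supply could remove its advantage. Even if fewer minigenomes arrive, three days of assisted amplification could narrow the difference. Your wells would be bright and reproducible, yet the ratio to empty vector could sit near one. Since you shelve everything that fails to halve the signal, this could cost you good candidates even with no enzyme background at all.

The minigenome encodes neither helper, but it travels as a nucleocapsid with NP and L attached, so untransfected targets may give enough nanoluciferase to read. I cannot predict how much the helpers would hide, which makes a direct comparison worthwhile.

I would therefore divide every supernatant between untransfected and supplemented targets, and deal with free enzyme by washing both a few hours after transfer. Check that the untransfected empty-vector signal rises after the wash, clearly exceeds the minus-L control and drops when the inoculum is diluted. Then choose DVGs by the halving rule in untransfected cells, using the supplemented set only to see whether helpers mask inhibition.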